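To find out which gut bacteria our antibodies recognise, we sort coated from uncoated cells, sequence both lots, and compute a score. Awkwardly, that score can also track how many more reads one lot received. Perhaps rare sequences get filtered from the smaller lot. Either way, a sequencing imbalance can masquerade as immunity.

Neuroscientists have a similar difficulty when they count spikes by fluorescence. In slices of hippocampus, neurons expressing the activity gene Fos give dimmer flashes for the same spikes, for reasons still unknown. Analyse all cells alike in a behaving mouse, and you probably shortchange those neurons.

No mechanism links these cases. What links them is that something about the group, besides the quantity of interest, moves the reading.

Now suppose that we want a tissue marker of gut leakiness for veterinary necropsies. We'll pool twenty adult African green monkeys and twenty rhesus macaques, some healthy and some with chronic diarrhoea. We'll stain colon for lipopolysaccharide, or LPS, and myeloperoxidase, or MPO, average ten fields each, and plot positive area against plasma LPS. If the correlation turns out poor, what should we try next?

Species could move our reading just as read imbalance or Fos status moved theirs, because a colon's staining includes what it stores and which cells live there. The direction is something you have to be told, and the evidence is slim. Healthy green monkeys stain more than healthy rhesus, even matching some rhesus with chronic SIV, yet their epithelium is intact and their distant nodes hold almost no LPS. Pooling could blur the relationship, and we might discard markers that work within rhesus.

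So split the plot by species, and give up on a shared cutoff. Express each sick animal's staining relative to healthy animals of its own kind. Then test that change against the barrier itself, measuring the percentage of epithelial length broken with claudin-3 and staining an axillary node for both LPS and E. coli.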